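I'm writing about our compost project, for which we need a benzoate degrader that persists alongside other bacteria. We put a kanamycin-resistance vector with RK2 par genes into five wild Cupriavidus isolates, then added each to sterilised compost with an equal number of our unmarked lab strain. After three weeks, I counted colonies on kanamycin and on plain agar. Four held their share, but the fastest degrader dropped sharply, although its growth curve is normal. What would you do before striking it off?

I would find out whether the bacterium declined or only its marker did. Vectors with those par genes, pJP2 derivatives among them, are readily lost by some wild Rhizobium isolates. I cannot say how often that happens in Cupriavidus, and a growth curve will not tell you.

Take all five separately through about 20 generations without kanamycin. Also incubate each alone in compost for three weeks. From both, raise colonies on plain agar and pick at least 100 onto kanamycin. Call the resistant proportion from compost r. If it is close to 1, loss does not explain your result.

If it is lower, use strain-specific PCR or genomic fingerprints to identify sensitive colonies from the mixed compost. At present they all count as lab strain, which would make an equal competitor look threefold worse at half retention. A rougher alternative is to divide the kanamycin count by r before subtracting it from the total.

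For heavy loss, rerun with a chromosomal marker validated against the parent. Strike the isolate off only if it still falls behind.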